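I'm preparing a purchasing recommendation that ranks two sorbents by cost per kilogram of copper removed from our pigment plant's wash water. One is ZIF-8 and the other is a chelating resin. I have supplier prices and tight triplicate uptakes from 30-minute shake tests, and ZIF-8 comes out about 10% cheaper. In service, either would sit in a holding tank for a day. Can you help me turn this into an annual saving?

Remeasure both uptakes over 24 hours before pricing anything. Sample often during the first two hours, then at 6 and 24, and find where successive late concentrations agree. Calculate uptake as (initial − plateau concentration) × volume / initial sorbent mass, and divide price by that.

ZIF-8 can change structure and surrender copper it had captured, even with sorbent to spare. Losing 20–25% of its half-hour uptake would raise its cost by a quarter to a third, reversing your ranking. Reports of this conflict, so let your own curves decide.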